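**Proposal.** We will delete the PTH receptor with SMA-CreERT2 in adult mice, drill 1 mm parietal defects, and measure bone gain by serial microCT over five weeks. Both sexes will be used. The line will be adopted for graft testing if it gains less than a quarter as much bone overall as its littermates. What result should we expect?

**Review.** The endpoint sums several sites, and the intervention reaches only some. Spared sites can make a severe local loss look slight. Here, roughly 60% of new bone forms on the dural side, which this driver barely touches, so a claim about gene function would require tracing each surface separately.

Your decision, however, rests on the total itself. A mouse that repairs well from the dura fails your criterion, whatever happens elsewhere. Even losing all outer and edge bone should leave around three fifths of the normal gain, so expect the line not to qualify. Serial microCT measures what you need to know, and I would run it as proposed.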